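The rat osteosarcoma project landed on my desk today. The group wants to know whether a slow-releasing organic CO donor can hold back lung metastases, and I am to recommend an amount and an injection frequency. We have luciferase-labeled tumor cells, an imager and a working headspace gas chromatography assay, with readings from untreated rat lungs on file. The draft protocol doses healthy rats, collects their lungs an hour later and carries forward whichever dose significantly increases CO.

What would a flat reading tell me? Very little. The assay counts all the CO in the lung, including a large native pool probably bound to hemoproteins. A useful dose could add less than the scatter between rats, so the draft might reject it or drive needless escalation. I need to choose by what happens to the tumors.

1. I'll use the healthy rats for tolerability and carboxyhemoglobin, remembering that the latter predicts benefit poorly.

2. I'll run a two- to four-week pilot in tumor-bearing rats, starting near six per group. Every dose gets a matched CO-depleted control, which separates the gas from its carrier. Mouse experience is thin and may not transfer, so I'll include doses below my best guess.

3. I'll test one injection against three per week, concurrently and at equal weekly totals.

4. I'll image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by rat. With active drug coded 1 and its control 0, a negative d means slower growth.

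5. I'll write the decision rule before dosing. The lowest tolerated dose advances if its 95% interval for d is below zero and the effect is worthwhile. For instance, with natural logs, halving the signal relative to controls over three weeks requires d near −0.033 per day.

6. I'll check the winner by lung histology and a downstream marker such as nuclear SP1 in metastases after repeated dosing. That marker is only supporting evidence, since it isn't validated for choosing doses or for healthy tissue.

I can still report lung CO. Before interpreting a null, I'll calculate rats per group as 16×(SD/difference)², using the SD on file. A rise of half an SD would need about 64, so a null in six wouldn't establish failed delivery. Lung CO might rise in rats, but I would have to show that it follows response before selecting on it.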